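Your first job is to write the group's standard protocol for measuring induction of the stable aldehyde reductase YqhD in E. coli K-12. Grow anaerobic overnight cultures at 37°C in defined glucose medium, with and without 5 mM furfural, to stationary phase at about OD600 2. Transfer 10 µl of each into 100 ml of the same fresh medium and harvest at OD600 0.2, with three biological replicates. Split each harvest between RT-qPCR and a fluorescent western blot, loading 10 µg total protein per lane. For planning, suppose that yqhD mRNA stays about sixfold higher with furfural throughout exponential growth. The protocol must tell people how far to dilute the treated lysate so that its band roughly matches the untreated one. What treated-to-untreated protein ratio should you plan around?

Because YqhD is stable, protein made in the overnight cultures travels with the inoculum and could preserve a stationary-phase ratio. However, 10 µl into 100 ml is a 10,000-fold dilution, giving a starting OD600 of 0.0002. Reaching 0.2 takes a 1,000-fold increase, or about ten doublings, so inherited material makes up only about 0.1% of the harvested protein. The same long outgrowth gives YqhD ample time to reach its new steady level.

During that growth, cells can reduce furfural to the less toxic furfuryl alcohol, which could let induction fade. The planning assumption excludes this, since the mRNA stays sixfold higher throughout.

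The message is then translated, and the stable product is lost mainly through dilution by growth. Furfural may slow growth, which seems to imply accumulation beyond sixfold. But the lanes are loaded by total protein, which is diluted at the same rate. In balanced growth, a stable protein's share of total protein equals its share of protein synthesis, so growth rate cancels. If the sixfold mRNA increase represents its share of cellular message, as normalisation to suitable reference transcripts approximates, the protein share should also rise about sixfold. A selective change in translation could alter that, but nothing stated suggests one.

At harvest, this soluble cytoplasmic enzyme should be recovered similarly from both cultures, and a denaturing blot detects it whether or not it remains active. Saturation could compress the stronger band, but diluting to matched intensity already addresses that.

The protocol should plan around a treated-to-untreated ratio of about 6, with good confidence as a starting estimate. After equalising total protein concentrations, mix one part treated lysate with five parts sample buffer and load equal volumes, giving about 1.7 µg of treated protein against 10 µg of untreated protein.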